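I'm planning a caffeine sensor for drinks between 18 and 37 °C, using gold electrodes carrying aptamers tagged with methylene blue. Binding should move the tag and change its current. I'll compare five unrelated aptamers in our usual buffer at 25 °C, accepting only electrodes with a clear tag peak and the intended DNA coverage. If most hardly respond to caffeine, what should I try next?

Most people would blame failed attachment, but your peak and coverage requirements exclude that.

I'd look at the way five different molecules are all being held to one routine. Each has its own working range, and those furthest from the routine tend to look worse than they are. In cell fusion assays, a shortened receptor supplied with its missing piece seems feeble under the timing that suits the intact receptor, probably because it engages slowly. Given its own preincubation, it can do much better.

Your borrowed condition is 25 °C, and you could discard binders that merely move very little there. On gel transistors, a cortisol aptamer's signal can disappear or switch direction with temperature while binding carries on, apparently because the DNA refolds differently. Your electrodes also report shape, so I suspect the same risk, although its temperatures and signs needn't carry over.

Run three electrodes per aptamer at controlled temperatures of 18, 21, 25, 30 and 37 °C, alongside tagged nonspecific DNA. Take a stable blank each time, since temperature itself affects the current, and note whether caffeine raises or lowers it. Where an aptamer is quiet, calorimetry should show whether it still binds. Then choose one with a strong response in a single direction across your range.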